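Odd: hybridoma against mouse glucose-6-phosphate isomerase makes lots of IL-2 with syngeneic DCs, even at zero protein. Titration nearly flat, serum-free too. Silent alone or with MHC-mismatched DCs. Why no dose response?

Most likely the DCs are already presenting their own glucose-6-phosphate isomerase. It's an abundant glycolytic enzyme, so your zero-protein well isn't antigen-free, and a sensitive hybridoma can be near its plateau before you add any. KRN T cells from the K/BxN arthritis model respond to unloaded APCs of the right MHC for this reason. The other real possibility is recognition of a different self peptide on the same class II molecule. Your controls argue against serum antigen and constitutive secretion, but fit either explanation.

First, titrate DCs from about 50,000 down to 500 per well, with no antigen, protein, or 10 µM cognate peptide if known. Dilute the supernatants too, in case the IL-2 assay is saturated, and include class II blockade and its isotype at 10 µg/ml on both unloaded and loaded DCs. A dose response emerging at low DC numbers would show that background was masking it. Also try the protein on syngeneic monocytes or blood mononuclear cells, which are weaker presenters and may have a lower baseline. Resting splenic B cells may likewise give a better window for peptide.

Blockade won't identify the peptide. To establish the source, knock down Gpi1 in a matched APC line, confirming by blot, since complete knockouts grow poorly. IL-2 should fall and return with added antigen. If it persists despite good depletion, suspect another self peptide, although residual enzyme may suffice.

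If you just need a clean dose curve, use plate-bound class II loaded with peptide, which avoids endogenous antigen altogether.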